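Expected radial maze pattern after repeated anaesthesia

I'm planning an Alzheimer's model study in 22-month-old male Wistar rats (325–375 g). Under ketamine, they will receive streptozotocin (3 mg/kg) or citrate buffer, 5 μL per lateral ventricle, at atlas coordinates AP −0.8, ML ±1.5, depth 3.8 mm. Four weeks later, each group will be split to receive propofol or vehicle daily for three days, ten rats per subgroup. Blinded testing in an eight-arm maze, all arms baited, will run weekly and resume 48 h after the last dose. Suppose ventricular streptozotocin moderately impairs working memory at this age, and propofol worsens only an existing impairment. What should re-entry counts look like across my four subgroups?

With all eight arms baited, a rat does best by visiting each once, so every re-entry counts as a working memory error. Streptozotocin given into the lateral ventricles spreads through the cerebrospinal fluid and, over the following weeks, disturbs glucose metabolism and insulin signalling in regions including the hippocampus, making it harder to keep track of visited arms.

That depends on reaching the ventricles, and atlas coordinates might seem doubtful at 22 months. Their fit depends mainly on skull size, however, and your 325–375 g males are only modestly heavier than the roughly 300 g male Wistars used for the standard atlas. Your coordinates are conventional for the lateral ventricle, which tends to enlarge with age, so there is no reason to expect systematic misses.

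**On your assumptions, re-entries should rank as follows: buffer + vehicle ≈ buffer + propofol < streptozotocin + vehicle < streptozotocin + propofol.**

Before propofol, both streptozotocin subgroups should make similar numbers of errors, moderately more than the buffer subgroups. The buffer rats will still make some errors at this age, and may improve with weekly practice.

After dosing, the two buffer subgroups should remain lowest and similar to each other. Streptozotocin rats given vehicle should keep their moderate deficit, while those given propofol should make the most re-entries. Propofol's sedative effect wears off long before 48 hours, so that extra deficit would reflect a lasting effect on performance. Your assumptions do not fix its size or duration.

Statistically, you are predicting a streptozotocin × propofol interaction after dosing, with a propofol-minus-vehicle difference near zero in buffer rats and positive in streptozotocin rats. Test that directly in a count model that accounts for repeated measurements of each rat. With ten per subgroup, expect individual scores to overlap even when the means follow this order.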